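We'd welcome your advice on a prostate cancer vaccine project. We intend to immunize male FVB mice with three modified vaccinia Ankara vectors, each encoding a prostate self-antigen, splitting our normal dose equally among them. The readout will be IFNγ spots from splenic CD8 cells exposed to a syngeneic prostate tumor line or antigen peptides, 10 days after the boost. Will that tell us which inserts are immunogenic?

Spots come from cells that can respond on the day you take the spleen, so a population that is still small can look the same as no response. For Lcn2 delivered by VSV-IFNβ in C57BL/6 mice, reactivity to liver tumor cells builds over weeks. At a one-third dose, it can be absent from day 10 plates and present on day 30. Your vector and tumor are different, which makes this a reason to check your schedule.

Start with one insert, given alone at its share of the mixture, and an irrelevant-insert vector at the same dose. Preassign mice from each group to days 10 and 30 after the boost. Culture their purified CD8 cells for 48 hours with prostate tumor cells, peptides, unrelated tumor cells or medium. Subtract the medium count, normalize to cells plated, and compare groups at each date.

Clear tumor-cell reactivity above control on day 10 would let you read that insert early. Plan the main screen for around day 30, and give any negative insert a full-dose test on its own before retiring it.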